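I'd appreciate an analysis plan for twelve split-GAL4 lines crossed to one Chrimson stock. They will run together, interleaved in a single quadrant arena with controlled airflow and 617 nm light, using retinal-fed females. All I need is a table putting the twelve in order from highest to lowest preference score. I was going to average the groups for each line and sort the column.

Most people would average the raw indices and sort them, and for your table that is correct.

More is needed when a score is used to say that neurons drive approach or avoidance. Empty split-GAL4 flies with Chrimson are attracted to red light under these conditions, so such claims must be made relative to that control. You only want the order of lines run together. Subtracting a common control value C cannot change it, because (A − C) − (B − C) = A − B for any two lines.

1. Rear the twelve crosses under the same conditions, with the same retinal feeding.
2. Collect groups of 20 females aged 3–7 days, aiming for equal numbers of groups per line.
3. Include every line in each session and shuffle the running order, keeping illumination and airflow constant.
4. Give each group 30 seconds to acclimate, 30 seconds with two opposite quadrants lit, 30 seconds of rest and 30 seconds with the other two lit. The swap cancels preferences for a part of the arena.
5. Calculate the index as flies in light minus flies in dark, divided by all flies. Average the last five seconds of the two lit periods to give one number for the group.
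6. Find each line's mean and its standard error, s/√n, where s is the standard deviation across groups and n is the number of groups.
7. Sort by the mean, and print the standard error and group count beside it so that readers can see which neighbors are nearly tied.

Head the column "mean preference index" and rank the twelve on their raw scores, as you proposed.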